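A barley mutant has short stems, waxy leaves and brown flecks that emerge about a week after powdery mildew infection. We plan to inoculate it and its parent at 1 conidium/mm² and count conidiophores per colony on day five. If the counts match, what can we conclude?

The measurement ends before the mutant visibly responds. At such a deadline, a slow response is indistinguishable from none. Drug-treated Toxoplasma parasites, for example, can be scored as dead simply because they have not yet cleared visible patches in their host cells.

Here the slow event is tissue death, which probably restricts a fungus that feeds on living cells. Matching counts would indicate normal early growth, but calling the mutant susceptible could discard real resistance.

In Arabidopsis, resistance associated with late necrosis can depend on inoculum density, and sparse, early assays can miss it. Suspect this in barley and test it. Inoculate both genotypes at about 100 conidia/mm² and count conidiophores per mm² of leaf, since colonies will merge. Start with day seven, adjusting by a pilot to about three days after flecking, and retain the sparse assay for comparison.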